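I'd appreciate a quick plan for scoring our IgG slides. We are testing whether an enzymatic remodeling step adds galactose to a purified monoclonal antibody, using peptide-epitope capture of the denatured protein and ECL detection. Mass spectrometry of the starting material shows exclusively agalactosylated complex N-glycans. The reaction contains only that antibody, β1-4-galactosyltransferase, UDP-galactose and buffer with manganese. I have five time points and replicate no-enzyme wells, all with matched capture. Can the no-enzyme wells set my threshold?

Yes, they can. Lacking galactose is an unreliable qualification when a control is a high-mannose yeast glycoform, because ECL, GSL-1 and EEL may bind it strongly enough to mask real positives. Labs report mixed results on that. Your starting antibody carries exclusively complex glycans, and the transferase cannot create high-mannose ones, so that concern does not apply. Confirm as usual that the no-enzyme wells read near buffer, set the threshold at their mean plus three standard deviations, and interpret time points above it as having gained galactose.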